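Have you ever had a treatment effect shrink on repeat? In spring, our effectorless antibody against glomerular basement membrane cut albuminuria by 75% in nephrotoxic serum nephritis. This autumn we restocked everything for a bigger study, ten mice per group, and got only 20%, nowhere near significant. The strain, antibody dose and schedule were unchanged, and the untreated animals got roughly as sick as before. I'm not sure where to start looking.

I'd start with the nephrotoxic serum, assuming the restock included a new lot. It is polyclonal, and lots can cause equal albuminuria through different mixtures of glomerular antigens. If your antibody protects by masking its target, it will do much less against a lot that mostly binds elsewhere, even though the controls look the same.

Next comes the new batch of your antibody, which could be less active, aggregated or contaminated with endotoxin. Compare it with the spring batch for concentration, binding curve and size exclusion profile, measure endotoxin, and confirm that the effectorless construct was the one expressed. Remake or repurify it if anything differs.

The third possibility is that spring overestimated the effect, which is common in small studies with a readout this variable. Plot individual albumin to creatinine ratios on a log scale and test whether the two treatment effects actually differ. Check the mouse supplier and substrain too, and return to the originals if they changed.

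The quickest informative experiment needs no new mice. Preincubate normal kidney cryosections with each antibody batch or an isotype control, add each serum lot at a subsaturating dilution, and quantify glomerular binding with a secondary specific for the serum's species. If both batches block only the spring serum, the serum is responsible. If only the spring antibody blocks, it's your preparation. Stored kidneys from both studies can also show whether your antibody reached the glomeruli and reduced nephrotoxic IgG deposition, even if the old reagents are gone.

Total staining can miss a small pathogenic fraction, so if that is inconclusive, cross old and new serum with old and new antibody in mice, with controls for each serum. If the serum is responsible, pilot other lots, reserve enough for the whole project, and report the dependence, since it limits what your antibody can claim. If the reagents prove equivalent, size the next study for a more modest effect.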